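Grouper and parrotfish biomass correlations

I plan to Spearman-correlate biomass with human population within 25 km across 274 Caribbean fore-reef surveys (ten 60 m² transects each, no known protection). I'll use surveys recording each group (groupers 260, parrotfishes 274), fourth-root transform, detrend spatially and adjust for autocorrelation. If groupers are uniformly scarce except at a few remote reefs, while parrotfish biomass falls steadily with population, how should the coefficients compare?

I need to think about what Spearman's coefficient rewards, which is consistent ordering across all the reefs. A steady parrotfish decline supplies that ordering throughout the population gradient. For groupers, a few remote reefs take the top ranks, but it makes no difference whether they hold twice or a hundred times the biomass of the rest. Among the remaining reefs, ranks will largely reflect chance encounters with a few fish in 600 m².

As a rough illustration, if ten of 260 reefs had both the most groupers and the fewest people, and the others were randomly ordered, I would get a coefficient near −0.11. Twenty such reefs would give about −0.2. The fourth-root transformation cannot change raw ranks, although it can alter the residuals after detrending.

I wonder whether dropping surveys without groupers matters, since those could be the most depleted sites. It would probably weaken the grouper relationship, but only 14 of 274 surveys are lost. Even if all were at the most populated sites, restoring them would add only roughly 0.15 to the magnitude, and much less if they were scattered. That is unlikely to overtake a steady parrotfish decline.

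I also wonder about detrending, because remote reefs may cluster geographically and part of the real population signal would then be removed. That could shrink both coefficients, but reversing their order would require the parrotfish decline to be almost entirely a broad regional trend, which nothing here suggests. The autocorrelation adjustment mainly changes the uncertainty.

So I expect a clearly negative parrotfish coefficient and a weaker grouper coefficient, slightly negative or near zero and possibly nonsignificant. I would not take that to mean groupers are less sensitive to people. Their pattern fits depletion at even low population levels, leaving little further decline to rank, and I would show the scatterplots to make that visible.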